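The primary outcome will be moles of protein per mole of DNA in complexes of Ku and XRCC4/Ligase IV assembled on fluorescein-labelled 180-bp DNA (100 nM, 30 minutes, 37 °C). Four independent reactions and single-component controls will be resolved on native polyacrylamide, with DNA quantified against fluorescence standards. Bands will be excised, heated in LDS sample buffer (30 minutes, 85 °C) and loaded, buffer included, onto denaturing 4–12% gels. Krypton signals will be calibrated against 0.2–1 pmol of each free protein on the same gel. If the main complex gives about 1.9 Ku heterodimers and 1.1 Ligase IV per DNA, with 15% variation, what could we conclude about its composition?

I'll follow the protein first, since it passes through a gel slice while its standards do not. Anything left in that slice lowers the apparent stoichiometry. But thirty minutes in hot LDS should dissociate the complex, and loading the slice with its buffer keeps both the eluted protein and the remainder, which electrophoresis can drive out. For 1.1 Ligase IV really to be two, recovery or staining would have to be only 55% of the standard's. For 1.9 Ku to be three, it would have to be about 63%. Some retention or heat cleavage is possible, but losses that large seem unlikely with everything loaded from a mildly alkaline buffer. Both samples and standards are then stained as denatured proteins in the same gel.

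Next I follow the DNA. Bound protein could quench fluorescein, making me underestimate DNA and inflate both ratios. Turning one Ku into an apparent 1.9 would require nearly half the fluorescence to disappear. I have no reason to expect that much, and I can check by comparing total lane fluorescence with the DNA-only lane. The Ku-to-ligase ratio would be unaffected anyway.

Could free protein travel with the band and be counted as bound? It would have to supply a large share of the signal to change the nearest integer, and the corresponding positions in the single-component lanes should reveal that.

With signals inside the calibration range, I would conclude that the main complex contains about two Ku heterodimers and one Ligase IV per DNA. The variation, roughly ±0.3 and ±0.17, favours that composition over neighbouring integers. This is an average for the complex that survives electrophoresis. It fits one Ku at each end and one XRCC4/Ligase IV unit, but does not itself establish their positions, the XRCC4 copy number, or whether a particle contains one DNA or two at the same ratio.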